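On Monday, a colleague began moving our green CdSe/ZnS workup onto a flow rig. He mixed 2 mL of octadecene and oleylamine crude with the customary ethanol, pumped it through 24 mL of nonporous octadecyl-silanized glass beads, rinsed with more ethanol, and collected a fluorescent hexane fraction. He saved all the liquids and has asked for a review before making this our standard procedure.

Load with methanol, and reserve ethanol for a brief last wash. The beads capture dots by becoming coated in the crude's oil, which methanol preserves as a separate liquid. Your ethanol feed reduces that coating and creates aggregates that will not adhere independently. A fluorescent product can therefore conceal losses. Their size is not well established, so inspect your waste under ultraviolet light and calculate the product-to-feed ratio of first-exciton absorbance times volume, correcting for dilution.

Before rerunning, verify in a vial that crude shaken with methanol makes the beads fluoresce. Measure VE, the volume needed to flush out 99.5% of an injected dye's integrated signal.

Equilibrate the bed in methanol and load your 2 mL together with methanol, without exceeding 10 mL/min. Reduce the load if fluorescence enters the final quarter. Wash with 2 VE of methanol and then 0.5 VE of ethanol, whose stronger extraction is useful once the dots are captured. Cut that wash short if they start leaving. Elute with hexane and recalculate recovery.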